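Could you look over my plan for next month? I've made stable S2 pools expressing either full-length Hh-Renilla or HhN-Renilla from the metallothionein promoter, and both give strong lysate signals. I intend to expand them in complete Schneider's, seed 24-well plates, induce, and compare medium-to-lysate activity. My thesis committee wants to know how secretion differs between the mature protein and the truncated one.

Give both pools water-dispersible cholesterol, starting at 1× (4 µL of 250× stock per mL), for five days beforehand and throughout a 36-hour induction with 100 µM copper sulfate. S2 cells make no sterols, and serum may supply too little for Hh self-cleavage. Stranded precursor then inflates the lysate reading and mimics retention by the anchor.

Pilot 0, 0.5×, 1× and 2×, blot lysates, and use the lowest healthy dose where processed/(processed + precursor) plateaus. If supply was limiting, full-length cleavage and secretion will rise, while HhN secretion will not.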